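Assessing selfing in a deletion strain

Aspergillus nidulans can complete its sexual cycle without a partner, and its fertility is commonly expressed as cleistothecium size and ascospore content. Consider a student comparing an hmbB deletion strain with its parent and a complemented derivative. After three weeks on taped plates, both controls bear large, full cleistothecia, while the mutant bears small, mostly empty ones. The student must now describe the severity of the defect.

Severity cannot be judged from these plates alone. Although sealing generally favours sexual development, hmbB mutants appear to require an intermediate restriction of air. They fruit poorly both under tape and on ordinary unsealed plates, and fertile controls do not expose this sensitivity.

Grow the strains on 40–45 mL of complete medium per 9 cm dish, covered but never sealed, at 37 °C in darkness. Match veA backgrounds and leave room around each colony, because the few normal-sized mutant cleistothecia develop at its perimeter. Record their frequency apart from that of the miniatures. Measure and individually crush at least ten cleaned bodies, distinguishing spores from reddish granules under the microscope.

Sample separate plates after two, four and six weeks. Spores become plentiful only at the later harvests, but viability falls below one in a thousand by about four weeks and then approaches zero. Plate at least 100,000 mutant spores and express colonies as a percentage of spores plated.

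The role of oxygen is inferred and the best depth may vary, so always include taped and ordinary unsealed comparisons, and report the conditions used.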